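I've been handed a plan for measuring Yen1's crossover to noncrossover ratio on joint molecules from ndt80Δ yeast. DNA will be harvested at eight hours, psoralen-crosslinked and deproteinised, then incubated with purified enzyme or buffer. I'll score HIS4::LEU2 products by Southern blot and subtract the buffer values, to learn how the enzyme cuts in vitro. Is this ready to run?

Junctions sliding off the fragment ends would be most people's concern, but the crosslinks restrain branch migration.

What makes me pause is subtracting a control from a sample whose precursors my enzyme can consume. That goes wrong if those precursors are turning into product by another route during the incubation. In living ndt80Δ cells they are: fresh breaks keep feeding noncrossovers, and an induced nuclease probably intercepts some, so that it looks falsely crossover-specific.

My tubes, however, will hold deproteinised DNA. There is no Spo11 to make breaks, and no helicase or polymerase to finish repairing them. Whatever products existed at harvest are a fixed amount, identical in both aliquots, and there is no ongoing production for Yen1 to displace.

The plan can run as written. I'll split one preparation, incubate the halves side by side, subtract the buffer values and divide the crossover gain by the noncrossover gain.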